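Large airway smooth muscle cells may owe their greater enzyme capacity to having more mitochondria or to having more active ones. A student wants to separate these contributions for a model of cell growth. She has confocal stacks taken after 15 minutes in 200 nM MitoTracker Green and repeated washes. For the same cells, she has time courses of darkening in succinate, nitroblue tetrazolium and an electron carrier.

Begin with the source of the signal. Succinate dehydrogenase passes electrons through the carrier to tetrazolium, producing formazan. The Beer–Lambert law gives optical density as OD = εLc, so the production rate is r = (ΔOD/min)/(εL), where ε is 26,478 M⁻¹ cm⁻¹ and L is path length in centimetres.

Let D be mitochondrial volume divided by cell volume, a the native activity per mitochondrial volume, and f the fraction of activity surviving labelling. Then r = faD, and r/D equals a only when f is one.

Her MitoTracker Green treatment can push f below one, regardless of washing or the carrier. A steady f changes the slope without bending the trace, so a good fit cannot expose it. Nor is f known to be equal in large and small cells. Her data cannot separate f from a. She needs a label that leaves f near one, and matrix-targeted GFP appears to do so.

1. Transduce fresh cultures with CellLight Mitochondria-GFP at the recommended dose for 24 hours at 37 °C in growth medium. Rinse with PBS and keep them serum-free for 48 hours.
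2. Obtain D from deconvolved, thresholded 0.5 µm sections of separate, uniformly labelled cells. Keep to GFP, which yields higher D than MitoTracker Red. Which is truer is unsettled.
3. Supply 80 mM succinate, checked for saturation, with 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate, pH 7.4, at 22 °C.
4. Sample calibrated OD outside the nucleus at 570 nm every 15 seconds through the roughly eight-minute linear phase. Deduct the succinate-free slope.
5. Compute r, taking L as optical slice thickness once OD is shown to scale with it.
6. Because evidence on these labels is scant, estimate f as the labelled rate over the unlabelled rate, using 20–30 cells each.

With f near one, she can relate D and a = r/D separately to cell size.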